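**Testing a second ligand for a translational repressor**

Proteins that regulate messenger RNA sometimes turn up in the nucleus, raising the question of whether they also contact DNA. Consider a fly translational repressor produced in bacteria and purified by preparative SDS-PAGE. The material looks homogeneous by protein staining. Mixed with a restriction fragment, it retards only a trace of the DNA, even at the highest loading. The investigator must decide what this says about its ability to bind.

Homogeneity by protein staining says nothing about nucleic acid. RNA from the expression host can persist through hot SDS and gel purification, and it can suppress DNA binding, probably by covering the binding surface.

The informative experiment compares equally old aliquots with and without RNA removal. Expose one to RNases A and T1 for half an hour at 37°C, give the other buffer, and only then titrate each against constant DNA. Because RNase A can itself retard DNA, test the fragment with every amount of enzyme carried over. Also load both aliquots without the fragment, as contaminating bacterial DNA may resemble a shift.

A persistently faint shift is interpretable only if the repressor remains dissolved and its RNA is gone. Check a stained gel and, after clearing digestion products, look for an A260/280 near 0.5–0.7. Precipitation or residual RNA calls for anion exchange, or urea washing on a column followed by refolding.

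Masking can be severalfold, but evidence is sparse, so each protein needs its own comparison. Recovered binding establishes neither sequence specificity nor a role in cells.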